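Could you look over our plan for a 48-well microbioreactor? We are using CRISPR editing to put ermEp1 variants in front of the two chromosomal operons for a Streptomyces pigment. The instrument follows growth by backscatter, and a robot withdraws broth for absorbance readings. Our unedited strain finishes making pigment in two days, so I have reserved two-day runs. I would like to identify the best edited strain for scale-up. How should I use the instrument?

Extend the reservation to at least four days per run, with room to continue. Promoter replacement can change when pigment is made as well as how fast. Even strong, nominally constitutive ermEp1 variants can start production about half a day late and sustain it for days longer. Your schedule could compare a finished parent with strains that have barely begun.

1. Vary both promoters together, leaving the −10 and −35 boxes unchanged, in a background that tolerates the pigment. Read roughly a hundred clones at about 90 h over several runs. Expect only a small minority to rival the parent.

2. Spend most of your effort on production curves. Follow the shortlist and parent in triplicate at 12 h intervals through 96 h or longer, adding 16, 20 and 28 h. Use sacrificial wells if withdrawals would disturb aeration. Calibrate backscatter against dry weight, and separate pigment congeners by HPLC. Bracket onset between the last pigment-free sample and the first positive one. Harvest each strain when its own curve levels off, since product can later decline.

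3. Put each original and replacement promoter ahead of a reporter that the pigment does not obscure, using the same host, medium and time points. Subtract the promoterless control's activity and divide by dry biomass. This separates how strong a promoter is from when it works. Verify expression of the edited operons by measuring their RNA.

4. Pick the winner by pigment yield and composition, and include strains edited at only one operon as controls. A strong promoter paired with a moderate one may outperform two strong ones.

The half-day estimate has little evidence behind it and may not carry over to your wells. Screening can itself favor late producers when a product burdens its host. Your early samples will show whether there is a delay.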